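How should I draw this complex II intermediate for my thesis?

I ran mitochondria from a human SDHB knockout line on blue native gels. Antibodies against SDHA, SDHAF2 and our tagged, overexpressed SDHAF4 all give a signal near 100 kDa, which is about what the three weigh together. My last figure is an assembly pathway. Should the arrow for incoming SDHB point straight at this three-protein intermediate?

Hold off on drawing the three in contact. Your band is probably SDHA–SDHAF2, perhaps with free SDHA, alongside separate SDHAF4 oligomers. SDHAF4 is small and disordered, which defeats adding masses in two ways. Its complexes with SDHA can run near 150 kDa, and by itself it forms a ladder with a rung near 100 kDa.

Above all, run purified standards beside your sample: each protein alone in a dilution series, both SDHA pairs, and the trio. Verify their composition and keep them at 4 °C, because the trio can lose SDHAF2 when warm. Blot whole lanes for all three proteins. An SDHAF4 ladder that collapses to one band in SDS suggests self-association.

Then compare knockout and rescue lines, measuring expression, and see which band accompanies SDHAF4 co-precipitating with SDHA. Your overexpression may itself create oligomers.

Labs disagree on these positions, and some place all the complexes below 100 kDa, so rely on your own standards. Draw contacts only where migration and binding agree, and label inferred assignments.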